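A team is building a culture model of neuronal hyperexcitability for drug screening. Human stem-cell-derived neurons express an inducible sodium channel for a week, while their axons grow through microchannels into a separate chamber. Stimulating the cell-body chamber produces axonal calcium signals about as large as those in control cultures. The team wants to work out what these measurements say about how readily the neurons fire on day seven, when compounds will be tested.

The usual approach treats axonal fluorescence as proportional to firing, which assumes that a week of expression leaves calcium entry unchanged. To see the difficulty, write the signal approximately as

S = g(aN + P).

Here N is the spike count, a is the normal influx per spike, P is the influx from slow depolarisations, and g is a local gain. Rearranging gives N = (S/g − P)/a. If prolonged expression raises P or g, S can be normal with N near zero. This mismatch occurs with NaChBac in fly Kenyon cells, although the mechanism is inferred and human neurons need their own test.

Since g and P are unknown, measure N directly. On day seven, patch about ten somata per group, including identically induced cultures without the channel. Hold near −60 mV and apply one-second current steps, increasing until controls fire reliably. Count narrow spikes, scoring plateaus longer than 100 ms separately. Accept the model only if matched currents yield more spikes.

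If electrodes are unavailable, average ΔF/F across all somata without thresholding, since somatic signals can stay low when axonal ones recover.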